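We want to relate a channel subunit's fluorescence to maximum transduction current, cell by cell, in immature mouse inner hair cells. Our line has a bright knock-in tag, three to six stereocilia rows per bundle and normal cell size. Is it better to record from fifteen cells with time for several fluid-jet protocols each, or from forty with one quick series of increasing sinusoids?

Consider whether your measurement gets worse along the very axis you're studying. When more elaborate specimens are harder to activate fully, and can't tolerate simply being driven harder, the top of a relationship can be flattened artificially.

Your many-rowed bundles may well be the brightest. They are also those in which the jet probably understimulates some rows, and in which a bigger sinusoid can cause splitting before full recruitment. Forty quick recordings could persuade you that the additional protein is nonfunctional.

Take the fifteen, and spend the time on an excitatory offset. At an amplitude that keeps the bundle together, give a burst, a step toward the tallest row, and the same burst again. Try a 100 ms step, working upward from a quarter of peak drive. Divide the second response by the first, checking against pairs without the step. Values above one flag cells in which the sinusoid probably missed current. Plot each cell's largest reproducible current against its fluorescence.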